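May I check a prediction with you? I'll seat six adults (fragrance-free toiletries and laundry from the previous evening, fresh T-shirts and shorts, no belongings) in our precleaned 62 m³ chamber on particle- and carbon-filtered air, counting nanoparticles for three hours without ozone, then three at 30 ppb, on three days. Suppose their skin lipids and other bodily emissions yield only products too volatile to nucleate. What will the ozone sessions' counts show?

Ozone will still react with squalene and other unsaturated skin lipids, but new particles require products of low enough volatility to form stable clusters. Under your assumption, bodily emissions supply none, so any burst would need another precursor.

The obvious candidate is terpenes from toiletries, detergent or belongings, whose ozonolysis can nucleate particles efficiently. You have removed the main sources, though. Traces surviving from earlier product use would have to sustain enough low-volatility vapour in 62 m³ to outrun ventilation and losses to walls and people, which seems unlikely at 30 ppb ozone. Chamber residues or supply air could also contribute, but precleaning and carbon filtration make those weak candidates too. An empty-chamber run with ozone would check that background.

I would expect counts to stay low and about the same as in the ozone-free periods on all three days, with no sustained rise or growing nucleation mode. Movement will shed some skin and fabric particles, but these are mostly much larger and occur in both periods. Ozone will still be consumed and volatile products such as acetone, 6-MHO and 4-OPA will form, without registering on your particle counter.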